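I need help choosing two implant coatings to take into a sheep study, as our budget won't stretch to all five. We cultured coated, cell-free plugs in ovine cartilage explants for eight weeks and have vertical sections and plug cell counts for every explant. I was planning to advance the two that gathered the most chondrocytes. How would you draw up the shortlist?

Cells colonizing plugs in long cultures seem to come largely from eroding articular surfaces, so your leaders may be the coatings that preserve cartilage worst.

Before shortlisting, grade each counted section blind, from 0 for a smooth surface to 3 for complete loss. Using one summary per explant, compare coatings overall and at similar grades, where these overlap. Favor more cells with equal or less erosion, and keep smooth, sparsely colonized candidates in contention.

This check is unvalidated and results vary among labs, so confirm the association across your donors. Rankings may change in living joints.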